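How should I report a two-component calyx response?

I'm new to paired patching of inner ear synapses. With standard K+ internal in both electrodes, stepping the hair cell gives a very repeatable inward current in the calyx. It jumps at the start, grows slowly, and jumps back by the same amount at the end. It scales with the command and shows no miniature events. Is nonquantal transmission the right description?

The equal jumps at the start and end catch my eye. From a hyperpolarized holding potential, a real response grows gradually but falls abruptly. Symmetry is what you expect when the presynaptic seal has failed and the pipette is driving K+ onto the calyx by ionophoresis. That too is repeatable, graded and fast-plus-slow.

Your other electrode provides the deciding evidence, so display its current for the identical sweeps with no leak correction. At −100 mV, a holding current near −10 nA implies an almost open tip. Small steps of ±10 mV should still charge a membrane capacitance, and bigger ones should recruit voltage-gated currents followed by tails. Square responses and a linear current-voltage relation passing through zero, allowing for pipette offset, mean you have lost the cell.

As a cross-check, depolarize the calyx by 10 mV and compare its slow time constant with the evoked one. Values within roughly 10% favor the artifact.

Reserve the word transmission for sweeps with verified hair cell membrane responses, bearing in mind that a partly failed seal may be harder to spot.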